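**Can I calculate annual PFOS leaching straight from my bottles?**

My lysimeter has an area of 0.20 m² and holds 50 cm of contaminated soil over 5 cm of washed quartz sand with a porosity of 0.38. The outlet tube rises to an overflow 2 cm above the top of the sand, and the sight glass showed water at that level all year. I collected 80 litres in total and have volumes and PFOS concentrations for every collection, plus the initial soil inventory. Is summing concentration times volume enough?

Yes, that sum is appropriate here. Sand beds cause trouble when they drain, because air-water interfaces then retain PFOS and can delay it by tens of millimetres of drainage per centimetre. Your water level stayed above the sand all year, so the bed was saturated and essentially lacked those interfaces. The quartz itself sorbs little, and you can proceed in the usual way.

1. Check your blanks and analytical recoveries, and decide how to handle results below the quantification limit. Calculating once with zero and once with the limit will show whether they matter.

2. Multiply each concentration by the volume of that collection. Micrograms per litre times litres gives micrograms. Avoid using a simple average concentration, which gives small collections too much weight.

3. Add the masses and divide by 0.20 m². This is the export per square metre for the year you monitored.

4. Divide the total mass by 80 litres to obtain the flow-weighted mean concentration.

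5. Divide the total mass by the initial mass of PFOS in the soil, using the same units, to obtain the fraction leached.

6. Plot cumulative mass against cumulative drainage. Your 80 litres correspond to 400 mm, which you should report so that readers can compare wetter and drier years.

The bed adds only the ordinary lag from the water it contains. That is 5 cm times 0.38, or 19 mm, which is about 5% of your drainage. If it began full of clean water, the first samples will have been somewhat diluted, but this should have little effect on the annual figure.

In your methods, state the overflow height, since it sets a shallow water table and the result applies to that condition. Any retention in the unsaturated soil above it is part of the behaviour you set out to measure, and needs no correction.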